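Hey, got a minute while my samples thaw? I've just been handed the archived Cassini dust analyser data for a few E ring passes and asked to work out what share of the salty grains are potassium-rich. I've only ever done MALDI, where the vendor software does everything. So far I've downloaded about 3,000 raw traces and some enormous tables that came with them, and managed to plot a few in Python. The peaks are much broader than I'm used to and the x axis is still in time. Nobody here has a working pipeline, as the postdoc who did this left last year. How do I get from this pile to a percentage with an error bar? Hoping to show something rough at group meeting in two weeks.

Calibrate the traces triggered by the impact itself, pick out the salty grains, and count how many exceed a stated potassium to sodium ratio. Two weeks is enough for a rough version.

Unlike in MALDI, recording can also be triggered by an arriving ion peak, which moves time zero and omits that ion and everything lighter. For salty grains that usually removes sodium, so you lose your ratio, and those without familiar salt clusters may not be recognised as salty at all.

Spend the first two days on the tables and their label files, which explain the columns. Join them to the traces by event identifier, keep the multiplier spectra from chemical analyser target impacts, and drop noise and test pulses. Get the trigger mode from the tables, or from whether the earliest lines were recorded. Postberg and colleagues' 2009 Nature paper on sodium salts shows what you're looking for, called Type 3 spectra. Email the postdoc too, since even untidy code would help.

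Next, subtract baselines and calibrate about 50 clear spectra by hand, using t = t0 + k√m. Use water clusters at 19, 37, 55 and 73 for ordinary ice, and sodium at 23 with its clusters at 63 and 81 for salty grains. Then automate by matching those patterns, keeping k nearly fixed. If that gets troublesome, a random 300 impact-triggered traces done by hand will do for the meeting.

In week two, select spectra with strong sodium and salt clusters, check them by eye, and measure the areas at 39 and 23. Broad peaks are normal, as resolving power is only about 10 to 50, so fit potassium together with its neighbours at 37 and 41. Flag spectra with clipped or missing sodium as unmeasurable and report how many there are, along with the number excluded by trigger mode. Agree the definition of potassium-rich with whoever set the task, and show the ratio histogram.

Your percentage is potassium-rich grains over measurable salty grains, both impact-triggered only, with a Wilson interval from proportion_confint in statsmodels (set method="wilson"). For example, 30 of 300 gives 10%, with a 95% interval of about 7 to 14%. This assumes potassium-rich grains trigger on impact as readily as other salty grains, so later check the ion-triggered traces for an excess of strong potassium peaks. Show separately how the percentage moves with the threshold, and split it by pass, because impact speed changes ion ratios even at fixed composition.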